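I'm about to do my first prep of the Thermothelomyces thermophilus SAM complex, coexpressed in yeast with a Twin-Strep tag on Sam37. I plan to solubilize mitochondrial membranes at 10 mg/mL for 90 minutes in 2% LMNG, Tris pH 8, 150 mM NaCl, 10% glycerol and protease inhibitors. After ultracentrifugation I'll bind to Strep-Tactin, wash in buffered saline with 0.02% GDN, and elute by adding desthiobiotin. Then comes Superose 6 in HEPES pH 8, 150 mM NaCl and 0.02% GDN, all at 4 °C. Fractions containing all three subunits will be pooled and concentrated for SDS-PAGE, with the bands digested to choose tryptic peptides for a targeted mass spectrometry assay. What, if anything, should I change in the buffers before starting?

The material from this prep ends up as denatured bands for tryptic digestion. It therefore needs to supply enough recognizable Sam50, Sam35 and Sam37, and the complex must hold together long enough for the tag on Sam37 to recover the other two. These buffers resemble a preparation for structural work, which asks more of the sample than peptide selection does.

My first question is whether 2% LMNG is too harsh. At 10 mg/mL protein, that is a detergent to protein ratio of two by mass, which is reasonable for membranes. It might strip lipids or loosen higher assemblies, but neither changes a peptide's sequence. Losing a subunit would matter, though cold extraction in a mild detergent at moderate salt gives me no particular reason to expect that.

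The wash and column contain GDN at several times its critical micelle concentration, so the barrel should remain soluble. Adding desthiobiotin to that wash preserves the detergent, and it is the appropriate eluent for ordinary Strep-Tactin. Free biotin should mostly have been removed during membrane isolation. Some biotinylated yeast proteins may bind, but sizing, electrophoresis and sequence assignment should distinguish them from the targets.

Detergent is the obvious concern for mass spectrometry. LMNG exchanges slowly, and GDN micelles can accumulate in the concentrator, which would be troublesome for a direct solution digest. Here the gel and the normal washing of excised bands should remove them, along with salts and residual protease inhibitors. Tris is harmless because no amine labeling is planned, and cysteines can be reduced and alkylated during the digest.

I also wonder about yeast subunits joining the fungal complex. That could complicate a functional measurement, but the homologs differ enough in sequence that most peptides should be distinguishable, and no buffer change would reliably prevent it. Exact stoichiometry is unnecessary for choosing peptides.

I would leave the buffers as they are and start the prep. My only precaution would be to concentrate no further than needed for visible bands, since accumulated GDN can distort a lane. I am confident these conditions suit the purpose, although the yield of a first expression remains uncertain.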